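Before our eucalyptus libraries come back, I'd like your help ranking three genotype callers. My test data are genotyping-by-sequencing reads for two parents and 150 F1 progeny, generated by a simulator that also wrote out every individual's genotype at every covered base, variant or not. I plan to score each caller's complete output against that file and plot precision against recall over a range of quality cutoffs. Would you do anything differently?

Simulated reads arise by sampling fragments from known genomes and adding sequencing errors, so the right answer exists before any caller runs. With real families it usually doesn't. People then tend to compare shared segregating markers, and miss false heterozygotes at monomorphic sites unless they infer cross types for the whole output. Your file covers invariant bases and you are scoring every call, so those errors will be counted directly. Go ahead as planned.

Normalize variant representation, then count a non-reference call as correct only when its genotype matches the file. Precision is correct non-reference calls divided by all non-reference calls made. Recall is the same numerator divided by all true non-reference genotypes, including those left uncalled. A heterozygote invented at an invariant base lowers precision automatically.

Sweep the quality cutoff for each program and compare precision at equal recall, since their score scales differ. There is no need to infer Mendelian classes from population frequencies. Report the simulator's depth and error settings with the ranking, because it applies to those conditions.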